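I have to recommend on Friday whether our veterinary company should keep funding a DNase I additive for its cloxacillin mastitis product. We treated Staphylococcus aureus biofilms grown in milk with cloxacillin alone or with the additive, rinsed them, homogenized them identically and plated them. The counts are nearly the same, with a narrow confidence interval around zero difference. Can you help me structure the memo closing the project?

I would use the memo to request one more experiment, because these counts cannot establish that the additive failed. Colony-forming units (CFU) equal living cells divided by the mean number of living cells per colony-forming particle. S. aureus clusters can withstand homogenization, and DNase can loosen them. If it made clusters four times smaller while leaving a quarter as many survivors, your plates would look unchanged. Your narrow interval describes only CFU.

Here is the work to propose, with the last step deserving the most care.

1. Run vehicle (V), DNase alone (E), cloxacillin alone (A) and both together (C). Plate the treatment fluid and rinses as well, and count any other species separately.

2. Calculate E − V from mean log10 counts. A positive value suggests dispersal, though growth could contribute. Zero does not clear the assay, since released cells may wash away.

3. Calculate (C − A) − (E − V) with its confidence interval. A negative value supports extra killing only if dispersal inflates counts similarly with and without cloxacillin.

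4. Compare cluster areas and single-cell numbers at the top, middle and bottom of the biofilms. Confirm DNA digestion using TOTO-1 for extracellular DNA and SYTO 60 for cells.

5. Examine the homogenates that go onto the plates. If clumping differs, wash out the drug, split samples from every arm and mildly sonicate one half. Use settings at which counts plateau and a dispersed control culture loses no viability, then verify that particle sizes match.

The subtraction and sonication check rest on reasoning, so validate them in milk using those controls.

Write the decision rule into the memo. Equal counts at matched dispersion mean no detectable extra killing and would support closure, while lower combination totals would support continuing. At present, a masked benefit is possible but unproven.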